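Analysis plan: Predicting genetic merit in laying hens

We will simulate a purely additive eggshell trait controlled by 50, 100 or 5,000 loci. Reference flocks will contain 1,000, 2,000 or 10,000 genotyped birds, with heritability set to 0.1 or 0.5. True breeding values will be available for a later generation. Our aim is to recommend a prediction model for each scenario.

The conventional plan would assign GBLUP to small, noisy flocks untested. We will also fit random forests, because trees can exploit a few large loci that GBLUP shrinks like any other. We expect a modest forest advantage at 50 QTL, particularly with 1,000–2,000 birds and heritability 0.1. Additional QTL should erode forest accuracy while leaving GBLUP nearly unchanged.

After tuning on a separate replicate, both models will receive the same 20 replicates. We will report paired differences in correlation with true values, with standard errors, per scenario, since these thresholds rest on one simulation design.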